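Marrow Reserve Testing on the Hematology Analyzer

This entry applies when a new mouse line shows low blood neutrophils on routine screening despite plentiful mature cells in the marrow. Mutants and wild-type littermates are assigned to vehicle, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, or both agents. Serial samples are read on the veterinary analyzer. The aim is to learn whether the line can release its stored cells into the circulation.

A rushed experiment could mistake deaths from dosing for a fragile phenotype. Simultaneous injection at these doses can swiftly kill wild-type mice too.

1. **Inject AMD3100, time 20 minutes, and only then inject CXCL1.** This spacing has been tolerated, so do not premix or dose back to back.
2. Check the schedule in a few mice first. The warning rests on little evidence, and labs disagree, so it may not apply to every line. Watch continuously after CXCL1 under agreed humane endpoints, and stop for distress.
3. Match vehicle timing across groups, with CXCL1 or its vehicle as time zero, so that handling is comparable.
4. Sample beforehand and at one, two and three hours to find the peak.
5. Start combination samples at twice the single-agent dilution. Normal mice reach about 10 to 14 times baseline, a roughly additive response at most about double either agent's.
6. Report absolute counts alongside count divided by baseline, because mice with excessive retention can rise around 40-fold from very low starting values.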